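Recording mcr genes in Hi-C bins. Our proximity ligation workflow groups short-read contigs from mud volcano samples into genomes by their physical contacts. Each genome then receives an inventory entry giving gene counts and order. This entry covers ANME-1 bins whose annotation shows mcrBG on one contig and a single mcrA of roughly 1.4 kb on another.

Counting annotated genes is the usual first move, but Hi-C binning cannot restore an uncalled operon copy.

1. Search raw DNA from mcrG to the contig end against full-length McrA in six frames, because gene callers skip remnants.
2. Inspect the short gene's neighbors, because XerC/XerD-type integrases typically flank the truncated extra copy.
3. Align both to full-length mcrA, because shared positions with different neighbors indicate two loci.
4. Record two probable copies if these agree, or "unresolved" if sequence is insufficient. Confirm by PCR, since the evidence is only metagenomic.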